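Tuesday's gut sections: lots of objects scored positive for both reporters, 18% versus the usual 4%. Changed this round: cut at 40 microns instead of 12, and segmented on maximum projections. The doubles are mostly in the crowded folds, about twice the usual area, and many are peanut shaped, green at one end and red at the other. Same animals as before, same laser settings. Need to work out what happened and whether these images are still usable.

Most likely I'm merging neighboring nuclei. A 40 micron section holds several layers, and projecting them fuses green and red cells into one object. Double area, peanut shapes and clustering in folds all fit, whereas a true double should have both colors throughout one nucleus. The images should be usable if I kept the stacks, but the 18% isn't.

The quickest check is to open about 20 doubles in orthogonal views, alongside a few from sparse regions. Two centers at different depths or positions would confirm merging. Then I'll choose the fix:

- If the z step is about 2 microns or less, I'll resegment in 3D with Cellpose or a seeded watershed, using the nuclear stain (or summed reporters) and the correct voxel dimensions.
- If sampling is coarser, I'll score single planes spaced more than a nucleus apart.
- If I only saved projections, I'll reimage the slides or recut at 12 microns.

Filtering out large objects would bias the count against the folds, so I won't rely on that. For comparison with earlier rounds, I'll run the old pipeline on a 12 micron substack near the coverslip and hand score a few fields. A return to about 4% would settle it. If single nuclei still show excess doubles, I'll check thresholds and autofluorescence against reporter-negative gut.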